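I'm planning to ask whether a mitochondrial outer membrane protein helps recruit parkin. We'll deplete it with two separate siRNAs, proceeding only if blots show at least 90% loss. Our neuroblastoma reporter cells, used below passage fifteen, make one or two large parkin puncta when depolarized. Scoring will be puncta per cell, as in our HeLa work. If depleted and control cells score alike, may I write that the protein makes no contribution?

Failed knockdown is the usual objection to such a negative, and your blot requirement covers it. Less obvious is that your unit of measurement is itself a collection. Anything unresolved is recorded once, whether it holds a little or a lot. Candida yeast that cannot separate after division, for example, go through a cytometer as single events, with the extra cells showing only as extra brightness.

A cell recruiting half as much parkin could similarly keep its one punctum, and you would dismiss a real contributor. This can happen with a chemical inhibitor even when counts respond well to depolarization, so I would suspect it with knockdown too.

Base your claim on how much parkin gathers. For every cell, add up punctum area and take the ratio of mean punctum fluorescence to that of the remaining cytoplasm. Report cells without puncta separately, as they have no ratio. Verify that a weaker stimulus gives intermediate values, then compare depleted and control cells on both measures, early and late.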